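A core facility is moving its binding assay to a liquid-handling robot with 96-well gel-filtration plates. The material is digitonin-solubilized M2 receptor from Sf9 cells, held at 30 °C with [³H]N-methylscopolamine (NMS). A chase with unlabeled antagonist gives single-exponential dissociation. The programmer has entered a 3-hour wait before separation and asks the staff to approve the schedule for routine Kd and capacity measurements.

Question 1. Waiting five dissociation half-lives is the usual rule, but it overestimates binding here. Why?

The rule assumes that binding simply climbs to equilibrium. In this material it passes through a maximum near 20 minutes and descends to a level that is constant from 9 to 21 hours, however the samples are separated. Sites appear to convert slowly to lower affinity, although the mechanism is unproven. The chase need not reveal this conversion. At 3 hours, the robot would report excessive affinity, capacity, or both.

Question 2. How should the staff set the wait?

They should load sealed wells with NMS below, near, and above 10 nM, the approximate Kd, together with nonspecific controls. The robot should process wells every few minutes for an hour and then at 3, 6, 9, 15, and 21 hours, ignoring any early flattening.

They should fit specific binding to B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), with the final level P unconstrained. For any proposed wait beyond the maximum, the fractional excess is about (A/P)·exp(−k_slow·t). The wait must fall within the measured plateau for every concentration, which should mean about 15 hours. An independent saturation plate incubated that long should pass through the kinetic endpoints.

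The resulting capacity applies to NMS alone. Another preparation needs fresh validation, as does adding an allosteric modulator, which can hide the maximum yet slow equilibration.

Question 3. How can they tell whether the lower overnight signal just reflects dead receptor?

They should look at how the decline finishes. Ongoing inactivation would keep removing signal, so matching nonzero readings at 9, 15, and 21 hours favor redistribution. An unstable subset of receptors could still die and leave a stable remainder. To resolve that doubt, they can add saturating NMS to wells late in the run. Sites with reduced affinity should fill again, whereas denatured sites will not.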